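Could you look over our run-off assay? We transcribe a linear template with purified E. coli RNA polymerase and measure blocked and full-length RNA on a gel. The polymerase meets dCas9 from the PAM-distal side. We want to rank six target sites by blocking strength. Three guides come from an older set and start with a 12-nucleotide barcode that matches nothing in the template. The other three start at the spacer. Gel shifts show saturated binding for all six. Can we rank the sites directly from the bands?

Remake the three barcoded guides without their barcodes first. Otherwise, good sites may look poor because of their guides.

Polymerase coming from this side rezips the DNA bubble and displaces the guide from its 5′ end. An unpaired tail there increases read-through, probably because it helps the RNA start peeling off the DNA. Your gel shifts show that dCas9 is present beforehand, but saturation does not prevent eviction.

1. Start all six guides at the first spacer base, fully paired.
2. Keep one barcoded guide beside its trimmed version. The tail effect rests on one in vitro control, so measure its size for your barcode.
3. Run replicate single-round reactions with identical chase times and GreB levels, washing away free dCas9 before the chase.
4. Compare full-length RNA as a fraction of full-length plus blocked RNA, correcting for label content and unoccupied templates.

If the best site still leaks too much, add a six- or seven-nucleotide 5′ inverted repeat that pairs with the displaced DNA strand. That extension strengthens the block by bridging the bubble.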